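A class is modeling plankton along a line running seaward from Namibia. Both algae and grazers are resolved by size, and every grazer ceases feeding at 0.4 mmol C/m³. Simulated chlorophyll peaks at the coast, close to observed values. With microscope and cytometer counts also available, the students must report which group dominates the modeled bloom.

**Does the chlorophyll peak imply diatoms?**
It does not. An identical refuge for all grazers can overprotect tiny, nutrient-efficient cells, making diatoms least abundant despite realistic chlorophyll.

**What should the students change first?**
They should scale each threshold with grazer volume V (µm³) as T = 0.012·V^0.27 mmol C/m³, allowing feeding only on preference-weighted prey exceeding T. Small cells then lose shelter, and large ones gain it.

**How can they tell whether it helped?**
Evidence for the formula is thin, so they should compare each group's coast-to-offshore biomass, before and after, with estimates from the counts.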